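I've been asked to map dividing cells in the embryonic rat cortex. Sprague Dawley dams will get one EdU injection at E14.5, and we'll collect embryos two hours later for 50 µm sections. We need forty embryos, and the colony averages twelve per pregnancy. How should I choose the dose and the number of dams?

I'll be dosing the very pregnancies that supply my samples. Whenever a label harms what carries it, the harm builds with dose and time, and untreated records promise too much. With EdU, one injection above about 25 mg/kg can leave rats with smaller litters at birth, probably because labelled cells suffer during later divisions. If these dams were going to deliver, I'd use 10 to 25 mg/kg before considering extra animals.

But that loss needs time to develop, and mine are collected at two hours. That is less than one cell cycle, and far too soon for an embryo to be resorbed. I'll use the familiar short-pulse dose of 50 mg/kg and order four pregnant dams, expecting about 48 embryos, with no allowance for EdU losses.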